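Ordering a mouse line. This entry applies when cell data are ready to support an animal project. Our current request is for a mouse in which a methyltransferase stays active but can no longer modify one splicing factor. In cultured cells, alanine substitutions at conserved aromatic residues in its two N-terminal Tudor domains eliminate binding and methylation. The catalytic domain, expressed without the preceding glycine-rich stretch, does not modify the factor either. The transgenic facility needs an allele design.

Test a clean Tudor deletion in cells before ordering any allele.

1. Remove both Tudor folds, because damaged domains left in place can disable an enzyme that does not need them.
2. Keep the glycine-rich stretch, since its absence could explain the catalytic fragment's failure.
3. Assay binding and methylation beside equally expressed wild type, with vector and inactive enzyme showing background.
4. If both survive, rethink the allele, because the domains are dispensable in this assay. Otherwise, verify folding and move the cut before proceeding, because deletions can also damage proteins.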